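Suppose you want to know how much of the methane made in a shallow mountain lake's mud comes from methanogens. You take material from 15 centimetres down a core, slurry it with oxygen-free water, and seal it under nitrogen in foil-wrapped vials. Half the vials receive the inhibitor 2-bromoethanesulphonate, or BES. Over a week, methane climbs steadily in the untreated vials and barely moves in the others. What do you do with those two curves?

Subtract the BES slope from the control slope, and take the difference as your estimate of methanogenesis. Fit a slope to each vial, average within treatments, and give the difference per gram of dry mud with its confidence interval.

When would I stop you? I would object if these were bottles of oxygenated, sunlit lake water. There, BES can itself raise methane production, sometimes many-fold, with no detectable methanogen activity. Photosynthetic bacteria may be responsible, although that link is only a correlation. The extra methane could conceal real inhibition, so you would need independent evidence, such as transcripts of the methanogen gene mcrA.

But look at what went into our vials. We have buried mud, under nitrogen, wrapped in foil. With neither oxygen nor light, we are using BES in its conventional setting, and the nearly flat curve means what it appears to mean. Any methanogens that escaped inhibition will make your estimate slightly low. You can go ahead and conclude that methanogens make most of this mud's methane.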